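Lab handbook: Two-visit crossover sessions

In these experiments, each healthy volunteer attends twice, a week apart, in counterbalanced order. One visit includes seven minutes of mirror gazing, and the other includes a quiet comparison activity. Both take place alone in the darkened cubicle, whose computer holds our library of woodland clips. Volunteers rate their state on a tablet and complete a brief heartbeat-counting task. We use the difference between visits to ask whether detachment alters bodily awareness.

Dissociation ratings tend to climb when someone simply watches nature scenes alone in dim light. Absorption climbs across the trait range, and depersonalization/derealization (DPDR) climbs in average and high dissociators. Using each person as their own control does not remove this, because subtracting a woodland visit subtracts part of the effect you want.

1. Fill the comparison visit with a neutral factual article, matching cubicle, lighting and duration. This step matters most, as active reading appears to leave DPDR largely unchanged.
2. Collect trait dissociation on a separate day, so neither activity colors the answers.
3. Record DPDR and absorption before the activity, after it and after counting. Keep the scores apart, because reading can be absorbing too.
4. Start heartbeat counting immediately, since detachment may fade within about ten minutes.
5. Fit condition × time × trait with repeated measures, because low dissociators may show no DPDR response.
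6. Inspect the reading visit at low, average and high trait scores, as this control has had little testing. If DPDR increases there, similar counting across visits cannot rule out an effect of detachment.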